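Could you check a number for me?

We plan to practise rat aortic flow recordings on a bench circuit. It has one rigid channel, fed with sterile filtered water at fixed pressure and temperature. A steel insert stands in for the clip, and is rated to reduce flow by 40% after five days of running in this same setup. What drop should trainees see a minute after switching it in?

You're borrowing a day-five value for minute one, which can mislead when something undoes the early effect. Heart injury markers in dosed mice, for instance, can be normal again by the time illness shows, probably because leakage wanes and the blood clears them.

Real dams pose that problem. The customary 0.23 mm clip initially takes away about 85% of distal aortic flow, and milder tissue deficits days later probably reflect compensation. A true acute 35–40% calls for a probe-calibrated gap near 0.43 mm.

But compensation needs something that can change. Your channel cannot dilate or grow a bypass, and its driving pressure is fixed. Once flow settles, minute one and day five are equivalent. Tell the trainees to expect 40%, and use the insert as rated.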